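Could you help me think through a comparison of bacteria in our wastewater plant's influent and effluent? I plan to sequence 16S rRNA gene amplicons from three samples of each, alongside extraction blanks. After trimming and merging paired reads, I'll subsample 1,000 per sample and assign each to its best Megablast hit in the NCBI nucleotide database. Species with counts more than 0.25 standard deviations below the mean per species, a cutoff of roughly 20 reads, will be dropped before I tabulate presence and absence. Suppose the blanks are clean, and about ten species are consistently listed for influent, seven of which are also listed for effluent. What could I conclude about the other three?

You could conclude only that those three fell below your cutoff in at least some effluent samples. You could not say that they were absent or that treatment removed them.

Twenty reads out of 1,000 is 2% of the community, so your table really records which species are dominant. A species with 30 reads in influent and 15 in effluent would be scored as lost despite being plainly detected, and sampling noise at 20 reads is already roughly four or five reads either way. Clean blanks do not help, because the problem is discarding real sequences.

These counts are also proportions. A species could pass through at an unchanged concentration and drop below 2% because treatment bacteria were added around it. Conversely, your seven shared species could have fallen a hundredfold along with the total load.

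Use all your reads, drop this cutoff and compare relative abundances, preferably by genus, since best hits from short amplicons often misidentify species. To measure removal, run targeted qPCR and compare copies per litre.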